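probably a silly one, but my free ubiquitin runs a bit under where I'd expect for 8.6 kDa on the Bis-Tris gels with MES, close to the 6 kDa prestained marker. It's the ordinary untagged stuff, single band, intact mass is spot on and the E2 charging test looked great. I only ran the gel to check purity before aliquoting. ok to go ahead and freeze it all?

Yes, go ahead and freeze it. Free ubiquitin commonly runs a little below its true mass on Bis-Tris gels in MES, and prestained markers are only approximate at that size because the dye changes their mobility. The correct intact mass, single band and good E2 charging tell you that it's full length, clean and active.

Snap-freeze it in aliquots sized for a few experiments and store them at minus 80. Ubiquitin is very tolerant of freezing and doesn't need glycerol. If you haven't settled the concentration yet, remember that it absorbs weakly at 280 nm, with 1 mg/mL reading only about 0.17 in a 1 cm path, so blank carefully against the same buffer.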